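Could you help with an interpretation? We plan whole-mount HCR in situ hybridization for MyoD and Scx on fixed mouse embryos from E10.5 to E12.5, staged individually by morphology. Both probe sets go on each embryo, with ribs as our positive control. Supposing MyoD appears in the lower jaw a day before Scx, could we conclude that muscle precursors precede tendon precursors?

Most people would worry about uneven development within litters, but you read both genes in the same staged embryo. My concern is that your conclusion rests on seeing nothing inside a thick specimen.

Reagents applied from outside can miss whatever is sheltered. When bacterial envelope complexes are purified, a wall-digesting enzyme given only to intact cells can leave wall-bound contaminants behind, probably because it reaches the wall poorly.

Your probes must cross dense, fixed mesenchyme. Poor access is an unproven explanation, but jaw whole mounts do miss faint Scx at E11.5 while showing MyoD, so your lag could be false.

Call both onsets on fresh-frozen sections. Neither bright ribs nor extra probe validates a blank jaw. Freeze unfixed heads in OCT, cut serial 12–20 µm sections, and fix on the slide in cold 4% paraformaldehyde for about 15 minutes. Require signal above no-probe controls in adjacent sections and several embryos, and work backward until the jaw is negative. If both genes appear at one stage, report their order as unresolved.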